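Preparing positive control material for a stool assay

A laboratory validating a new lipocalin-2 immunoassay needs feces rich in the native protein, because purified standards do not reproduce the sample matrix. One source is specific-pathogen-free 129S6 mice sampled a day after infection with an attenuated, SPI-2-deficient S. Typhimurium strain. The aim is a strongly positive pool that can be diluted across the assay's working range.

Pretreat the donors with ampicillin, provided the strain is already resistant to it. Deliver 20 mg of the sodium salt in 50 µL sterile water by gavage, once, and follow it 24 hours later with an oral dose of 5 × 10^7 CFU.

The familiar streptomycin regimen may produce a pool that is effectively negative. Although the mutant grows abundantly and retains SPI-1, early inflammation depends on which resident bacteria survive the antibiotic. Ampicillin can raise day-one lipocalin-2 by about two orders of magnitude relative to streptomycin. Selecting donors by bacterial counts alone could therefore make a sound assay appear insensitive.

Qualify the samples with an established assay before pooling them. Each donor should have little or no lipocalin-2 immediately before infection and well over 200 ng/g a day afterward, with cecal histology providing independent confirmation. The benefit applies to 129S6 as well as C57BL/6 mice, but the evidence is sparse and its size may vary between facilities. Try a few donors before scheduling the full collection, and keep the pretreatment constant between batches.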